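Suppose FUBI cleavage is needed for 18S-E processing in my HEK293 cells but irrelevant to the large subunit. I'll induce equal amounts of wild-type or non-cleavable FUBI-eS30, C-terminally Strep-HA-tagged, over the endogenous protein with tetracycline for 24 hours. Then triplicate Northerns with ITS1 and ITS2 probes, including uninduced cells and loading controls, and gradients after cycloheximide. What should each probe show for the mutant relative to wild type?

I first need the mutant to act while endogenous eS30 is still present. The uncleaved fusion has to enter some new pre-40S particles and stall them. Because 18S-E is normally a small, short-lived pool, stalling even a modest fraction over 24 hours should be visible.

Could the tag, or the extra copy, disturb 40S production by itself? The wild-type construct carries the same tag at the same level, so any such effect is shared, and the uninduced lanes would expose it. To hide the result, the tag would have to largely prevent incorporation or stall maturation almost completely. I think that is unlikely for a short tag, and HA blots of the gradient fractions would show whether cleaved, tagged eS30 reaches 40S subunits and polysomes.

Might a 40S shortage feed back on the large subunit? Prolonged loss of translation could, but the pathways run largely independently after ITS1 cleavage, and existing ribosomes and endogenous eS30 should cushion one day's induction.

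I therefore expect the ITS1 probe, provided it lies at the 5′ end of ITS1 within the stretch retained by 18S-E, to show clearly more 18S-E in the mutant, with smaller changes, if any, in 30S and 21S. The ITS2 probe should show essentially unchanged 32S and 12S relative to the loading control. Wild type should resemble uninduced cells. On the gradients, I'd expect fewer mature 40S subunits and more free 60S, because normally made large subunits are short of partners.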